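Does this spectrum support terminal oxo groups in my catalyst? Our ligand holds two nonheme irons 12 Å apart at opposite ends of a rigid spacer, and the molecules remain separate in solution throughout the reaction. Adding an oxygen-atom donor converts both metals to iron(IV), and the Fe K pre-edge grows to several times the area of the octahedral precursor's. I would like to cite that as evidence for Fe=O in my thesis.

Yes, go ahead. That reading becomes unsafe when two irons can share a pair of oxo bridges, because a lopsided closed core can absorb as strongly in the pre-edge as an open one bearing a terminal oxo. Telling those apart takes an Fe–Fe distance and a Mössbauer test of whether the irons match.

Your spacer keeps the metals far beyond the roughly 3 Å such a core requires, and the molecules do not associate. Normalize the spectra, subtract the background, integrate as usual, and cite the increase as support for terminal Fe=O.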